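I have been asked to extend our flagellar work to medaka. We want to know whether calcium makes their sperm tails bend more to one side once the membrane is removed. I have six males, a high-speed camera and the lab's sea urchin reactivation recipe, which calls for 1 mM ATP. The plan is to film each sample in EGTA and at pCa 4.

A rushed experiment could report that calcium arrests medaka flagella when the real trouble is the ATP supplied with it. In zebrafish, more ATP gives a faster beat in fewer sperm, and at pCa 4 just 150–200 µM can leave none moving while some EGTA controls carry on. That limit is thinly supported, and many species do well at millimolar ATP, so I need to find out where medaka stand.

I will try 50, 100, 150 and 200 µM ATP, plus our usual 1 mM, in both 0.1 mM EGTA and 0.1 mM CaCl₂. ADP stays at 50 µM to even out the frequencies. For each chamber I will note what share of cells beat and, separately, how fast. Whichever level keeps the most beating steadily in calcium becomes the level for everything.

Then I can trace five or more frames over a cycle, fit pooled tangent angle against arc length as θ(s) = κs + b, and compare asymmetry as |κ|. The share beating goes in the same figure.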